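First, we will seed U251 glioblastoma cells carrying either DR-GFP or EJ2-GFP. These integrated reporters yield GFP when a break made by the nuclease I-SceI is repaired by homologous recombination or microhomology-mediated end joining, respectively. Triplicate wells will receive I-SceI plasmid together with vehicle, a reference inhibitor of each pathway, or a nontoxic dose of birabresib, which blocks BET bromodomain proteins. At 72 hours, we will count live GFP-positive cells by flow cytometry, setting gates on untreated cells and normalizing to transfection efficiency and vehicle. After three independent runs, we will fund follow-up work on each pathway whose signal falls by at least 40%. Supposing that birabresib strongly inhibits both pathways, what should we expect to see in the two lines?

Strong inhibition should reduce true repair events in both lines, but what we count is those events plus anything else that crosses the GFP gate. Cell death and unequal plasmid uptake could lower the counts, although a nontoxic dose, live gating and transfection normalization largely cover both. Timing is also acceptable, since the drug begins altering transcription within hours, while I-SceI must first be expressed and then keeps cutting for days.

BET inhibition could reduce expression of the nuclease or reporter. That would complicate claims about mechanism, but it would deepen a fall, so it would not hide the inhibition we are supposing.

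The size of the starting signal is harder to dismiss. DR-GFP commonly turns a few percent of cells green. EJ2-GFP reports one particular outcome of a minor pathway and often gives well under one percent. Our gate comes from untreated cells, whereas transfection stress and drug-induced changes in cell size can raise autofluorescence. Suppose, for illustration, that true repair yields 3% and 0.2%, background is 0.2%, and the drug removes 80% of repair. DR-GFP falls from 3.2% to 0.8%, a 75% drop. EJ2-GFP falls from 0.4% to 0.24%, only just reaching 40%. Another tenth of a percentage point of background in treated wells would shrink that to 15%. Dividing by transfection efficiency and vehicle does not remove an added background, and neither does repeating the run.

We should therefore expect a clear fall in DR-GFP, with a real risk that EJ2-GFP sits near background and shows a small or erratic change despite strong inhibition. We can be fairly confident of the first result, while the second depends on this line's baseline. Before applying the funding rule, we should subtract background from matched drug and vehicle wells transfected without I-SceI, and require the reference inhibitor to produce a clear fall beyond 40% in EJ2-GFP. If it cannot, that pathway remains untested and should not lose funding on this result.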